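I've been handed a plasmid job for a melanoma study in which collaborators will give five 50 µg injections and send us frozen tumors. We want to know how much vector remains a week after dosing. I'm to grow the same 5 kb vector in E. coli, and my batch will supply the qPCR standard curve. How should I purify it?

Material isolated from cells can bring along activities that get attributed to the main ingredient. In sugar analysis, a trace enzyme in fucosidase probably explains some false sightings of fucose. And plasmid in tumor work has a similar problem: even below 0.1 EU/ml, kit DNA can delay growth. Triton X-114 extraction mostly removes the effect, implicating a contaminant ahead of CpG.

But an immunostimulant needs living cells to stimulate. My batch goes only into PCR wells, and column-purified plasmid is a well-established template there.

I'll use an ordinary kit without detergent extraction, linearize and quantify the DNA, convert mass to copy number, and make the usual tenfold dilution series.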